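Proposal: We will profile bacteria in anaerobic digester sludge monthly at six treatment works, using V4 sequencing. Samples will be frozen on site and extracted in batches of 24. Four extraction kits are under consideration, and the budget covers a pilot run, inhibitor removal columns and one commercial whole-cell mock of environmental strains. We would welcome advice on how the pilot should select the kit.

Review: The budget provides only one sample of supposedly known composition. Any selection built on it will confound the performance of a method with the behaviour of that particular preparation. Should the preparation overstate one member, methods that lose that member will look deceptively faithful.

I have no evidence against your environmental mock, but there is a precedent. ATCC's 20-strain whole-cell mix can produce more than 30% Bacillus where 6% is expected, using methods that perform well on other material. As the cause is unknown, I can't predict whether yours is affected, or in which direction. If it is, you could commit the whole survey to an inferior kit.

Please budget for two whole-cell mocks from separate suppliers, so that an error specific to one product can be recognised. Extract both at least twice with each kit, alongside blanks and split sludge from three digesters, and sequence matching DNA. Compare genus shares with copy-adjusted expectations, treating threefold as a provisional tolerance for cells. Check that kits differ much less than digesters do. State in advance that a mock severely distorted in the same way by all four kits, when the other is recovered, will be reported but excluded from selection.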